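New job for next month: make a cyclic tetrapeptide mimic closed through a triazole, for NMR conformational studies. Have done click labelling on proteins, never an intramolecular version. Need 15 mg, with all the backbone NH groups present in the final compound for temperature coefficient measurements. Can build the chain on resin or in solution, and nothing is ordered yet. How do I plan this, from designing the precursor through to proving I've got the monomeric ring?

I'd build a linear azido alkyne on resin and close it in dilute solution with copper(I). Dimerization is the main risk at this ring size, so the design matters most.

1. Settle the NH count before ordering. A triazole replacing one amide leaves three backbone NH groups, so needing four means adding it as an extra linker. Avoid proline and N-methyl residues, and encourage turning with glycine or a D-residue. Distinct side chains, one aromatic, simplify assignment and detection.

2. Start with about 0.5 mmol on 2-chlorotrityl resin, allowing for a 10 to 20% overall yield. Finish with an azido acid, cleave with 20% HFIP in dichloromethane, and couple the amino alkyne cold, checking for epimerization. Purify the precursor and save some for comparison.

3. Test closure on 2 to 5 mg. Start with 0.5 equivalents each of copper(I) bromide and TBTA, plus 3 of DIPEA, in degassed acetonitrile at 0.2 to 0.5 mM and 40 to 60 °C. If it stalls, try copper(I) bromide with DBU in hot toluene. Scale up by adding precursor over about ten hours.

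4. If dimer dominates, move the closure site or use a temporary backbone dimethoxybenzyl group, which favours turning and restores the NH with TFA. Try it on the middle amide first, since its bulk beside a reacting end may hinder closure. The best site is uncertain for a click closure, so test a second placement and the unsubstituted chain alongside it. Ruthenium catalysis gives the 1,5-triazole, the better choice for mimicking a cis amide.

5. Remove copper with EDTA before deprotection and HPLC, since traces broaden NMR signals.

6. Prove closure and size separately, because precursor and monomer have identical masses. Look for loss of the azide IR band near 2100 cm⁻¹, a new triazole proton and HMBC correlations across the junction. A symmetrical dimer passes those tests too, so check HRMS for half-unit isotope spacing, and compare with the precursor by DOSY.

For the coefficients, use 1 to 3 mM in DMSO-d6 from 298 to 323 K in 5 K steps, after checking that tenfold dilution leaves the NH shifts unchanged.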